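Genotyping software is meant to find the positions at which related plants differ. Some programs also report many variants at positions that never vary, probably because they ignore base qualities. Strict confidence cutoffs don't cure this, and checking only real markers conceals it.

Likewise, sequencing viral RNA from artificial bloodmeals can turn up scattered base changes that are probably oxidation damage, inflating apparent diversity. Controls that never touched blood cannot reveal them. Both analyses need a measure of what unchanged material yields under matching treatment.

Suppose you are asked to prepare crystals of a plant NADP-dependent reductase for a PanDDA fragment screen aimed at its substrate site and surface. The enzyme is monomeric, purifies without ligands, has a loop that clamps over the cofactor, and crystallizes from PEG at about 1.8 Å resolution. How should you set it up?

This screen also infers something new from each discrepancy, so background discrepancies will swell the count. An unclamped loop could vary between crystals, supplying false ligands much as miscalled or damaged bases supply false variants. That can wreck a screen of an NAD enzyme. For this reductase it is a suspicion to test, and the remedy would lie in the protein preparation more than in filtering.

Don't choose apo crystals merely because they diffract well. Fill the cofactor pocket unless you need it.

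1. Compare any apo and holo structures around the loop. If cofactor orders it, or you cannot tell, use holo.
2. Co-crystallize with enough NADP for over 95% occupancy, estimated as L/(L + Kd), where L is free cofactor in the drop.
3. Run PanDDA on about 40 solvent-only crystals and some fragment soaks. Proceed if loop events don't recur.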